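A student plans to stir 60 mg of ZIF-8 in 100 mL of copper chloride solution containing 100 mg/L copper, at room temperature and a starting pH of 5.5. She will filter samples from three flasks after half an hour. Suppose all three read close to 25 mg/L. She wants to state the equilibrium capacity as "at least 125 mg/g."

**1. Is "at least" justified?**

No. It assumes that uptake can only rise. ZIF-8 is unstable in copper solution and can capture copper quickly, then release some, for reasons that aren't established. A half-hour reading can overstate equilibrium uptake by roughly 20–30%. Her flasks could agree closely and all be near a temporary peak.

**2. How can she tell whether this affects her flasks?**

Results differ between labs, so she must check. Alongside a sorbent-free blank, she should measure pH and promptly filtered copper at about 10, 20, 30, 75 and 120 minutes and at 24 hours. If copper climbs back by more than the scatter between flasks, she should pass a late sample through a finer filter to exclude particles. A rise that survives indicates release.

**3. Which number should she report?**

She needs q = (C₀ − C)V/m, with C₀ = 100 mg/L, V = 0.100 L, m = 0.060 g and C the concentration at which copper finally holds steady. She should report that as capacity and list any earlier uptake peak as transient.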